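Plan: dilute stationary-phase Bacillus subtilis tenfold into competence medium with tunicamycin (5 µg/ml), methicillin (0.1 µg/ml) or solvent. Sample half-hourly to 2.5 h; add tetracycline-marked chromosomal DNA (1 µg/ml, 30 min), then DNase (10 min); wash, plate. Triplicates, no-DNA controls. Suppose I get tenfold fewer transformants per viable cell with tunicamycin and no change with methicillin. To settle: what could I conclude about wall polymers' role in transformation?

I could conclude that efficient transformation depends on a tunicamycin-sensitive process, most probably wall teichoic acid synthesis. I could not yet say which step of transformation needs it.

Tunicamycin inhibits TagO, which begins teichoic acid synthesis, much more potently than it inhibits MraY, which makes lipid I for peptidoglycan. At 5 µg/ml I would expect TagO to be the main target, although some MraY inhibition is possible. Methicillin blocks peptidoglycan cross-linking, so its lack of effect argues against mild wall stress being enough to lower transformation. That comparison is strongest if growth or cell shape shows that 0.1 µg/ml was active. It would not make peptidoglycan dispensable, since these cells still have a wall and the two drugs act at different steps.

Could tunicamycin simply be killing cells or slowing their growth? I am counting transformants per viable cell, so a general loss of cells divides out. A delay in competence should appear in the half-hourly samples as a shifted peak or a curve that is catching up, whereas a tenfold deficit throughout would indicate a real loss of efficiency over this period. Washing limits drug carryover onto the plates, DNase fixes the uptake window, and the no-DNA controls account for spontaneous resistance. Tenfold is also well beyond ordinary plating scatter.

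Colonies record only the end of a sequence that includes becoming competent, binding DNA, importing it and recombining it. These counts therefore would not show that teichoic acids bind DNA themselves. To locate the defect, I would use a ComK-dependent reporter to count competent cells and measure how much fluorescent DNA those cells bind. Normal competence with reduced binding would place the requirement at the cell surface, and reproducing it by depleting TagO would confirm the polymer involved.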